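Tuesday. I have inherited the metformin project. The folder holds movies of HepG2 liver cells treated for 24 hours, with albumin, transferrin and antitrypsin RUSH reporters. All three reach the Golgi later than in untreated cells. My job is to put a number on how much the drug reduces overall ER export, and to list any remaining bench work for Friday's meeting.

I could average the three delays, but what would that measure? My clock starts when biotin hits the dish, so it counts uptake and unhooking too. One drug effect on release could explain the whole folder.

I need a cargo freed another way. A fluorescent secretory fusion to self-aggregating mutant FKBP will do, released with 50 µM synthetic FKBP ligand. I'll keep metformin in the treated cells' trigger medium. For both systems, I'll image each minute with a Golgi marker, fit the normalized rise to 1 − exp(−kt), and take ln(2)/k.

I also need something I never trigger. With SNAP knocked into ERGIC-53, I can film new peripheral puncta every few seconds and compare initial slopes, remembering that recycling contributes.

I'll compare untreated, 2-hour and 24-hour cells, with brief starvation to check that each assay detects slowing. About 20 cells per condition and three independent experiments is a start.

Each assay gets its own ratio and confidence interval. Unless all three slow, I won't write "overall". On Friday I can say only that these reporters arrive late.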